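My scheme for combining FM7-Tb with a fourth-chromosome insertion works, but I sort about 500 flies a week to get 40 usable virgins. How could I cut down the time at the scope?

I'd move most of the sorting to the pupal stage, where you can score Tubby by eye. Lift the class you need off the wall with a damp brush and put them in a fresh vial, so the unwanted class never reaches the pad. A strip of plastic pushed into the food gives you a removable pupation surface. Keep cultures uncrowded, since small pupae are harder to score, and remember that TM6B with Tb anywhere in the cross would confuse this.

If you pick dark, late pupae, you can also remove males by the sex combs visible through the case. That takes one brief scope session, and the females then stay virgin, so you can score the fourth-chromosome marker in one batch. Check their holding vials for larvae in case you missed a male.

If most of your rejects lack the insertion, make it homozygous in the non-balancer parent, provided those flies are healthy and fertile. Every offspring then inherits it, which roughly doubles your yield compared with a single heterozygous parent. Males with the Tubby balancer FM7-A can't be made homozygous, because their essential X tip sits on an unmarked fourth, and well under half their daughters may carry the insertion. If you need a balanced stock homozygous for it, switch to a fluorescent FM7c and sort by fluorescence.

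For a scheme that will run for months, it's worth crossing a Y carrying hs-hid into the fathers' stock. Remove the parents and heat shock the larvae for one to two hours in a 37°C water bath around days four and five. Almost all the survivors will be female.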